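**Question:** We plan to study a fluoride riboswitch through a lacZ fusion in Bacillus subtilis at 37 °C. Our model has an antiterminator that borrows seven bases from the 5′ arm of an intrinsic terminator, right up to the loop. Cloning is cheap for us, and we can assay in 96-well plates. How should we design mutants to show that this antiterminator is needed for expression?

**Best answer:** Those seven bases work in both folds. Whenever two functions occupy the same spot, a mutation directed at one is liable to hit the other. Immunologists meet this when they add a sugar to an HIV surface protein to block antibodies against one patch. The mutation also blocks antibodies against the patch next door, which then get misassigned.

You'll be tempted to flip all seven pairs across the terminator stem, reasoning that it stays complementary. But if that makes it leaky, you'll get high expression where you predicted low, and the antiterminator will look dispensable.

A purine riboswitch terminator can be impaired by only four flips at the loop end, although its pairing, GC content and U-tract stay the same. The mechanism is unexplained and yours may differ, so measure it instead of trusting folding software.

Build two cumulative series, one from each end of the shared stretch, in single-pair steps. Assay them with and without fluoride, beside matching constructs that lack the aptamer and upstream antiterminator strand. Keep those whose isolated terminators leak no more than wild type. Your model is supported if the smallest effective mutants from both series stay off in both conditions.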